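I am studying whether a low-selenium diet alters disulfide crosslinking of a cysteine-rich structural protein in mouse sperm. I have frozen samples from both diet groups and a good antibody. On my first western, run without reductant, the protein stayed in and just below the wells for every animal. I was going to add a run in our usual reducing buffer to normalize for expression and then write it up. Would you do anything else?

Yes, compare the diets under graded reduction. Lightly and heavily crosslinked protein can both stay near the wells, but the former should dissociate sooner. Your usual buffer may itself reduce this protein only partly, making its monomer band a misleading measure of expression.

Prepare N-ethylmaleimide-blocked extracts and try 0, 1, 4, 10 and 30% β-mercaptoethanol under otherwise identical conditions, with the diets side by side. Transfer the wells too. Where controls show both monomer and oligomer, compare oligomer's share of the total signal, then confirm in other animals. Describe any difference as altered resistance to reductant.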